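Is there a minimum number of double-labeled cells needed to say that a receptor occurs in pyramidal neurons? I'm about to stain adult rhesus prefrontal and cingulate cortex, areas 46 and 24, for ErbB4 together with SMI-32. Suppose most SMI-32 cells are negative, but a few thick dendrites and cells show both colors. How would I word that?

Two colors coincide wherever both antibodies bind the same structure, whatever kind of neuron owns it. SMI-32 recognizes neurofilament H, and in your two areas it stains the dendrites of some big multipolar ErbB4 cells. No minimum count will therefore make ambiguous overlap pyramidal. Those cells are most likely interneurons, though they might be excitatory cells of odd shape or orientation.

Your wording should rest on two further observations. Follow the dendrites by confocal microscopy and see whether they join a pyramidal soma with one dominant apical trunk. That is a usable test, if not a proven best one. Also stain other sections from the same area with rabbit anti-neurogranin at 1:2000 and mouse anti-ErbB4 mAb-77 at 3 µg/ml. This pairing gives fainter ErbB4 and misses some principal cells, so make sure the big cells are visible and read a negative modestly.

Leave loose dendrites unnamed. Say "multipolar neurons" if neither observation favors pyramidal identity, "unresolved" if they disagree, and "pyramidal" only if both favor it.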